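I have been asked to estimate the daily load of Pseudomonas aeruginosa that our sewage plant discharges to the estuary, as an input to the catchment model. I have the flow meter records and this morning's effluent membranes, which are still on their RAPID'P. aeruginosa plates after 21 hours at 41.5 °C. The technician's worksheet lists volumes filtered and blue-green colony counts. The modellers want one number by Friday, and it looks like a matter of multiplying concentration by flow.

My load will inherit any counting error, and this worksheet counts the wrong colonies. In effluent, plain blue or green ones are mostly other bacteria, while most P. aeruginosa look brownish. I'll recount with brown and mixed shades included.

Membrane growth can flatter the total, so today I'll streak each candidate straight onto the same agar and repeat the incubation. Roughly a quarter should fail, hardly any of them genuine. Only those regrowing in a target colour go into concentration times flow. That fraction is loosely established, so I'll use my own tally.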